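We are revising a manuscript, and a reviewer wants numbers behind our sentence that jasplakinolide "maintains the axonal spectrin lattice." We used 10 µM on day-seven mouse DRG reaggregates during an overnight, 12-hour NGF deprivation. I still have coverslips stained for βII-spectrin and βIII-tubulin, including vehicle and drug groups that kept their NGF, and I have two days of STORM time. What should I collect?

Collect widefield fields as well as STORM images, because your sentence claims both that spectrin stays present and that it stays periodic. Expect deprived vehicle axons to remain covered but lose order. Expect treated axons to stay ordered over most of their length but lack spectrin in places. Quantifying only well-stained regions would hide that cost.

In all four groups, let tubulin alone guide you to isolated axons thinner than 700 nm. Work from roughly 3 mm out to 40 µm behind the tip. Sparse evidence indicates that proximal axons have weak periodicity even when healthy, so check that window in your fed controls.

From widefield, divide the centerline length with above-background spectrin by the whole tubulin centerline length, confirming that focused tubulin crosses every gap. From STORM, autocorrelate 1,900 nm segments in 10 nm bins, average per axon, and subtract the 95 nm trough from the 190 nm peak. Say whether empty segments affect the answer.

Drug-associated gaps are documented only narrowly, so rely on your fed, treated group for their extent. If coverage falls, add that to your sentence.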